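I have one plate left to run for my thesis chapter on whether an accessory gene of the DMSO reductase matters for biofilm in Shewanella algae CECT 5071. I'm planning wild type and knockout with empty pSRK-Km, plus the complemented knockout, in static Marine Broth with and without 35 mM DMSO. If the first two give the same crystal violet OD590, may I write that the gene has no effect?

No. In your system, empty pSRK-Km raises baseline biofilm enough to hide the roughly twofold DMSO response in whole-well totals. Put plasmid-free wild type and knockout on that plate too, with and without DMSO. Use strip wells, and photograph bottoms and rings separately before dissolving the stain: by eye, the DMSO gain sits on the bottom, while carriers form a heavy ring. The extra pair won't repair the complementation comparison, so report that separately, and base your chapter's statement about the knockout on the plasmid-free readings.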